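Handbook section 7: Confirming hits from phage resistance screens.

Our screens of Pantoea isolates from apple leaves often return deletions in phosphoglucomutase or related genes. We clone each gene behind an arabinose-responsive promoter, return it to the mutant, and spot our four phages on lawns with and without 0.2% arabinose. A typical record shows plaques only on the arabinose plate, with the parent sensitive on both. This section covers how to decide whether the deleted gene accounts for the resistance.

Such records arise from two simultaneous changes: the gene turns on, and a metabolic mutant receives a sugar. The sugar alone can restore infection, which an already sensitive parent cannot reveal.

1. Plate the parent, empty-vector mutant and complemented mutant with and without arabinose, to separate these causes. Do so even if pathway maps show no bypass and bulk polysaccharide stays low, because traces of receptor may allow plaques.
2. Titer every phage, since phages sharing a receptor can respond differently. Divide each titer by the parent's on the same medium to obtain efficiency of plating.
3. Read the induced empty-vector mutant first, because it shows what arabinose does alone. If it stays resistant while the complemented mutant is sensitive, credit the gene. If it recovers partly, credit only the extra gain.
4. If both recover equally, use a native promoter or non-sugar inducer, because this test cannot decide.
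5. Accept uninduced rescue if the empty vector gives none, since promoters leak.
6. Test galactose, other sugars and any repressing glucose on the plain mutant, because resistance may depend on the medium.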